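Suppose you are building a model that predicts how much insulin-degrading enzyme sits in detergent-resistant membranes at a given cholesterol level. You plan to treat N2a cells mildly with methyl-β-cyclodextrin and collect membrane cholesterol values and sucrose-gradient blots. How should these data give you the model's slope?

The tempting slope is Δf/ΔC, where f is buoyant signal divided by total gradient signal and C is bulk cholesterol. Consider what produces each number.

The assay sums pools: C = surface cholesterol + internal cholesterol. A small surface loss could disappear within its error.

Treatment can also change other lipids, so, schematically:

Δf ≈ a·Δ(surface cholesterol) + b·Δ(phosphatidylcholine) + c·Δ(sphingolipids).

One treatment cannot determine three coefficients. In N2a cells, proteins can shift with ΔC near zero while phosphatidylcholine and sphingolipid shares fall. Which term is responsible is unsettled. Cholesterol add-back reverses the shift, but raising one term could offset a fall in another.

Results differ between labs, so measure all three lipids per milligram of protein in your cells. Whatever C reads, obtain f after vehicle, treatment, add-back and equally long recovery without cholesterol.

If only cholesterol falls, and add-back restores both C and f while recovery does not, fit a provisional slope. Otherwise, model a cyclodextrin effect, and seek the slope by lowering cholesterol independently while monitoring the other lipids.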